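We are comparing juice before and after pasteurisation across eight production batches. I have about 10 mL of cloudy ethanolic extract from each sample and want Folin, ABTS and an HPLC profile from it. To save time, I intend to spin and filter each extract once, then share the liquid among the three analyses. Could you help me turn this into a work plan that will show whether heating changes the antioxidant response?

Part of a cloudy extract's antioxidant response can reside with its particles, even after ultrasonic extraction. Your shared clean-up would remove that part, which for Folin may be as much as about a third. If heating changes how much stays with the solids, your comparison will be distorted too.

Divide each extract while it is well suspended. Clarify only the HPLC portion, since the column requires it, and report that profile as the dissolved fraction. For Folin and ABTS, add the reagents to uncleared aliquots and let the reactions run their full time. Then filter through 0.22 μm Nylon 66 and measure at once. Start tubes at intervals, and take standards and blanks through identical handling. Read some reacted standards unfiltered as well, because ABTS dye caught on the membrane would pass for activity.

This effect has not been widely confirmed, so begin by testing heated and unheated extracts both ways. The percentage lost is 100 × (1 − early-filtered result / late-filtered result). If it is trivial for both, your shortcut is fine.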